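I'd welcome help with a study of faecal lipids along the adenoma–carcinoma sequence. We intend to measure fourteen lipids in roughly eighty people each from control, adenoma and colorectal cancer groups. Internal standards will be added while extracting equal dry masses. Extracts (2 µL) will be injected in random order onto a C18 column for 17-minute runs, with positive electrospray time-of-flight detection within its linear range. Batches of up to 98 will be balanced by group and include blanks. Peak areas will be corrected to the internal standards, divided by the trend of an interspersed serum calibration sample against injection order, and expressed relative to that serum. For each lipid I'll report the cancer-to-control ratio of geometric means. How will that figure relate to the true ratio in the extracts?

A lipid molecule, once extracted, waits in the autosampler for up to about 28 hours, given 98 runs of 17 minutes. It may oxidise or become concentrated by evaporation, but chilled, sealed vials limit both, and random order spreads any change equally across groups.

It then elutes and competes for charge in a spray whose efficiency fluctuates. The internal standard shares that injection, and the serum trend removes slow drift. Serum need not mimic faeces, because any constant mismatch multiplies both groups equally and cancels in a ratio of geometric means. Even a residual scatter of 20% per injection would give only roughly 3% standard error in the ratio with eighty people per group.

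Suppression by co-eluting material would survive this cancellation only if it differed systematically between cancer and control extracts and escaped the internal standard. A 20% bias would require about that much uncorrected group difference. Equal dry masses, small injections, chromatography and class-matched standards make this unlikely, although it is not strictly excluded.

The reported figure should therefore closely estimate the true cancer-to-control ratio in the extracts, so a true doubling should read as about two. The serum scaling drops out, and remaining fluctuations slightly widen the confidence interval without compressing or inflating the ratio.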